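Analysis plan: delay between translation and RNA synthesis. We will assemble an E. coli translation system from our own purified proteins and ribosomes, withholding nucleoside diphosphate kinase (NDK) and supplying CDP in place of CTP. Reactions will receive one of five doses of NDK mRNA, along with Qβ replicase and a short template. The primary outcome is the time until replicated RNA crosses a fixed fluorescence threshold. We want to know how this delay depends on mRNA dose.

Preparation. The delay reports new NDK only if the starting mix makes little CTP, and withholding purified NDK does not ensure this. Trigger factor preparations can carry high NDK-like activity that stringent repurification does not reduce. This is known from one laboratory's material and protocol, so we will treat ours as a possible carrier.

We will therefore omit trigger factor, which peptide synthesis does not require. The remaining proteins will pass through two successive affinity columns in stringent buffer. Ribosomes will be pelleted twice through dilution in buffer containing 0.33 M KCl and 1% Triton X-100, then exchanged into low salt. Bench experience suggests that translation yield will fall.

Analysis. Some residual activity is expected, so every run will include a reaction without NDK mRNA. Wells that never cross the threshold will be recorded as exceeding the run time. We will fit delay against dose using only the cleaned mix without trigger factor, and credit new NDK only at doses that cross earlier than that control.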